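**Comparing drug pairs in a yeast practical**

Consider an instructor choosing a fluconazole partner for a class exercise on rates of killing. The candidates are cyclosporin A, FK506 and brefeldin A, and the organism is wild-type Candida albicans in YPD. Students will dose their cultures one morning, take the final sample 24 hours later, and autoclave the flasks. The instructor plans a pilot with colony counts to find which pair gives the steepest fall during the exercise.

The sampling period should match the question. When the aim is lasting killing, a one-day comparison can mislead. Fluconazole kills about equally well at 24 h with cyclosporin or brefeldin, but the cyclosporin cultures later regrow, so durability is ranked by viable counts at 72 h. In this exercise, however, the quantity of interest is speed, and the cultures are destroyed after one day. Early counts measure exactly what the instructor needs.

1. Prepare replicate YPD cultures at about 10⁵ CFU/ml. Include an untreated control and each drug alone, so that killing can be attributed to the pair.

2. Sample for the starting count. Then add fluconazole at 10 µg/ml with cyclosporin A at 1 µg/ml, FK506 at 1 µg/ml or brefeldin A at 15 µg/ml.

3. Incubate under the conditions the class will use. Sample at the times available to students, such as 4, 8 and 24 h.

4. Wash the cells, restore the original sample volume, and plate serial dilutions on drug-free agar. Washing prevents carried-over drug from suppressing colonies. Also plate 100 µl undiluted, which gives a detection limit of 10 CFU/ml.

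5. Once colonies have grown, calculate CFU/ml as the colony count multiplied by the dilution factor and divided by the plated volume in millilitres.

6. For each culture, calculate log kill as log₁₀(CFU/ml at 0 h) − log₁₀(CFU/ml at 24 h). Divide by 24 for the average rate in logs per hour. If no colonies appear, substitute the detection limit and report the rate as a minimum.

7. Compare the mean rates against the scatter among replicates. Adopt the pair that kills fastest over the 24 hours, and if the leaders cannot be separated, use the cheaper one.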